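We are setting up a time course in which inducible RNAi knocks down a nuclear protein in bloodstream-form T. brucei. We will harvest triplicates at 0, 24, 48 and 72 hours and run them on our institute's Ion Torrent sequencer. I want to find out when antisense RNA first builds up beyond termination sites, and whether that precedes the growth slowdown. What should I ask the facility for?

The customary request is rRNA depletion alone, but that can leave a defect invisible at every time point. With roughly 10 to 100 times more baseline antisense, depleted libraries show broad increases like those after H4v loss yet miss the local peaks that poly(A) selection reveals after base J loss.

Have every harvest split into stranded poly(A)-selected and stranded depleted libraries. Within each series, divide antisense reads per million mapped by the time-zero value. Track termination-site peaks and whole-unit increases separately, and report the onset for each RNA fraction.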